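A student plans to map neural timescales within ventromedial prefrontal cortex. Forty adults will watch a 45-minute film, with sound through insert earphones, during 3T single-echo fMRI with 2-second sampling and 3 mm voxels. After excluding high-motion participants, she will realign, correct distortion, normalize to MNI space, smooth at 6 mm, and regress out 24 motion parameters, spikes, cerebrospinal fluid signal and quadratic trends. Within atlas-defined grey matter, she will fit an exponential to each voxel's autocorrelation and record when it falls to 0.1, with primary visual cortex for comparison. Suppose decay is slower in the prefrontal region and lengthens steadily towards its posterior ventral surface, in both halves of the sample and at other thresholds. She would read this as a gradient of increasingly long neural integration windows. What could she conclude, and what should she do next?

A voxel's autocorrelation reflects every fluctuation it contains, weighted by its share of the variance. Forty-five minutes provides 1,350 volumes, ample for decays lasting several seconds, so record length is not the difficulty. Smoothing at 6 mm could turn a sharp boundary into a ramp across a centimetre or so, but needs an underlying difference to spread.

The direction of the gradient is more troubling. Posterior ventral prefrontal cortex lies beside the sphenoid sinus, where field gradients can shorten signal decay from roughly 45 milliseconds to 15. At a typical 30-millisecond echo time, the surviving signal then falls from about half to about a seventh. Distortion correction cannot restore it. Added thermal noise alone would shorten apparent timescales, so it does not explain this result. However, these voxels are also highly sensitive to gradual head settling, field drift and changes in breathing depth, which can lengthen them. Findings are mixed across labs on whether such voxels show longer timescales overall.

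The preprocessing leaves room for such effects. Quadratic trends remove changes over tens of minutes, while fluctuations lasting one or several minutes survive. Motion and cerebrospinal fluid regressors capture local field effects only partly. Ordinary breathing near 0.25 hertz appears fast, but pulsation near one hertz from nearby arteries can alias to almost zero frequency. A slow artefact contributing only a tenth of the variance can hold the autocorrelation near the chosen threshold and stretch the fit. Both sample halves share this anatomy, other thresholds merely rescale the same exponential, and visual cortex suffers little comparable dropout.

She can therefore report a reproducible gradient in BOLD autocorrelation, with a substantial risk that it is not neural. Before claiming integration windows, she should rescan a subset with multi-echo imaging, using a short first echo, and test whether the gradient persists in adequately recovered voxels after non-BOLD fluctuations are removed. Disappearance would point strongly to artefact, while persistence would make her reading more credible, though vascular differences could still contribute.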